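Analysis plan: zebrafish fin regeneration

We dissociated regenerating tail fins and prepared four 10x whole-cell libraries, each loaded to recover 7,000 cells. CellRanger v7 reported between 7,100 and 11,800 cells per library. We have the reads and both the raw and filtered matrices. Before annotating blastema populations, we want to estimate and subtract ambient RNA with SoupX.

Every droplet captures free RNA from the suspension, and automatic calling sometimes accepts empty droplets or damaged cells. SoupX measures contamination from genes that a cluster should not express, so a cluster of empties looks almost wholly contaminated. Using the default matrices could therefore inflate the estimate severalfold and erase real blastema expression.

We will plot log UMIs per called barcode for each library. Where surplus calls accompany a separate low peak, we will rerun `cellranger count` with `--force-cells=8400`, a starting value 20% above expected recovery. Part of the low peak must remain visible, showing that the cutoff reaches past the good cells. If it disappears, we will raise the number.

We will then place a threshold at each library's own trough and remove the barcodes below it, unless provisional clustering reveals distinctive markers. After reclustering, SoupX will receive the retained counts, their clusters and the complete raw matrix. We will run `adjustCounts` only once `autoEstCont` gives a plausible estimate, commonly 0–10%, that holds across nearby cell counts.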